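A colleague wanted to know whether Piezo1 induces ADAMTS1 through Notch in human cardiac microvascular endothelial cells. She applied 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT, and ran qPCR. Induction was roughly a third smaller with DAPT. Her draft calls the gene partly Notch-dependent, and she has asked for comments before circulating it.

Measure calcium entry with DAPT present, and repeat the experiment with the ADAM10 inhibitor GI254023X, before making that claim. DAPT at 10 µM can cut the calcium response to Yoda1 by about 30%, so any calcium-dependent gene could lose some induction without Notch being involved. Near-complete loss would be harder to explain this way, but a third is inconclusive, even with cleavage blocked and basal expression unchanged.

1. Cross vehicle and Yoda1 with vehicle, DAPT and 5 µM GI254023X, which can suppress Notch1 cleavage without detectably altering calcium entry.
2. Blot for cleaved Notch1 at 30 minutes. Measure ADAMTS1 at two hours, with HES1, HEY1 and DLL4 as positive controls. Normalise everything to the shared vehicle control, since inhibitors can push basal cleavage close to background.
3. Load parallel wells with 2 µM fura-2-AM for one hour and wash for 30 minutes. Keeping the same doses and inhibitor timing, record a 60-second baseline and add Yoda1.
4. Integrate the baseline-subtracted 340/380 ratio over a fixed window that includes the sustained response, and subtract the matching control without Yoda1. The fractional loss is 1 − (area with inhibitor / area with vehicle).
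5. If calcium falls, do not subtract that percentage from the transcript loss, because the two need not scale linearly. A reasonable but unvalidated control is to lower Yoda1 until calcium matches the DAPT wells, then compare induction.
6. Knock down NOTCH1, because both proteases have other substrates, and check calcium in those cells too.

Claim pathway dependence if treatments that spare calcium also reduce ADAMTS1 induction. If they block cleavage but only DAPT reduces induction, suspect the weaker calcium signal. The 30% figure rests on limited evidence from one cell type, with both drugs added together, so rely on your own measurement.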